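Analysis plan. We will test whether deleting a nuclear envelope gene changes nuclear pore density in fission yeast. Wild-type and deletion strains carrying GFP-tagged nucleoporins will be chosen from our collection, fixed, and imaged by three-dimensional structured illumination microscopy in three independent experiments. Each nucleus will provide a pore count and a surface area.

Counts arise when software detects fluorescent foci in reconstructed images, and strains with different tagged nucleoporins give reproducibly different totals. Choosing strains by availability could therefore create an apparent deletion phenotype.

Both genotypes will carry Nup44-GFP, with wild type included in every experiment. Cell cycle stage and detection settings will be matched. We will divide each count by surface area, then by that experiment's mean wild-type density, and report these ratios across replicates. This normalization is workable, though not proven superior to raw densities.

Why markers disagree is unsettled, and neither brightness nor subcomplex shows an evident link. Tags might report identical pores differently, or tagged strains might truly differ in pore number or clustering. Batch variation may contribute. Each possibility calls for the same matched design.

Simulations indicate that roughly 10–30% of pores go uncounted, with greater losses at higher density, so we will also measure total nuclear fluorescence per area in unreconstructed images. If counts fall while fluorescence holds, we will not claim pore loss.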